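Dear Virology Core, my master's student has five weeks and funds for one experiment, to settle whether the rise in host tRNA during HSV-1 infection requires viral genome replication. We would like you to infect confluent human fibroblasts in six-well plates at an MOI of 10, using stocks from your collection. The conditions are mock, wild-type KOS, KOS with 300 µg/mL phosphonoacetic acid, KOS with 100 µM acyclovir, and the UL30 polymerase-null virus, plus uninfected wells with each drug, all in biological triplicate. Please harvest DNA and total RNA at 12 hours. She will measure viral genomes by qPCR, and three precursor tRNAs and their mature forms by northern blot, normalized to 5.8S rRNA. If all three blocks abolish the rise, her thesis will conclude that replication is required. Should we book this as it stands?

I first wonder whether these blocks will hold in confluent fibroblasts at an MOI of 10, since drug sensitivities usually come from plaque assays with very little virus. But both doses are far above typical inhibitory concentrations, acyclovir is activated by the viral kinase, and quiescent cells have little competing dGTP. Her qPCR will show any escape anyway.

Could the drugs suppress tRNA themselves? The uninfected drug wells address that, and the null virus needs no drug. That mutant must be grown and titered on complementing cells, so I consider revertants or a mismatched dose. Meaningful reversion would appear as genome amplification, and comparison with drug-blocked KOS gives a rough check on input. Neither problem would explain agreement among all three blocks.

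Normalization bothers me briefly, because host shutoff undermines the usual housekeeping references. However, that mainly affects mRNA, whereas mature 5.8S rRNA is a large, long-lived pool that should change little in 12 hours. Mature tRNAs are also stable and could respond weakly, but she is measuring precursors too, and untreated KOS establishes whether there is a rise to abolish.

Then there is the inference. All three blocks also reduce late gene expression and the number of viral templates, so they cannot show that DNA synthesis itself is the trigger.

What result would prove her sentence wrong? A single infection that raised tRNA without replicating would do it, so I want the design to give that result a fair chance. Yet every block here targets the same polymerase and stalls infection in much the same state. She would be testing one kind of nonreplicating infection three times and drawing a conclusion about all kinds.

Logic tells me to stop replication another way, but it cannot tell me the outcome. That comes from a limited set of experiments, in which an ICP4 mutant makes no new genomes, transcribes its immediate-early genes heavily and still induces tRNA in fibroblasts. Polymerase blocks lose the induction, possibly because they leave much less viral RNA, although that cause is not established. Her planned criterion could thus be met perfectly and her conclusion still be wrong.

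I would ask the core to add an ICP4-deficient arm before booking, with the same multiplicity, harvest and triplicates. It costs only three more samples. She should verify by qPCR that its genomes have not amplified, and judge induction mainly from the precursors. A rise there would let her write that replication is not strictly required. Without one, she should claim only that the blocks she tested prevent the response.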